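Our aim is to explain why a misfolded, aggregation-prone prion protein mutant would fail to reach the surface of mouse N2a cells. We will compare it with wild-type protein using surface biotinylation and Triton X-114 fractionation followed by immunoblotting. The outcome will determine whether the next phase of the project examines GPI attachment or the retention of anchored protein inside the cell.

Triton X-114 fractions form when a warmed lysate separates into an aqueous layer and a small detergent layer that collects lipid-anchored proteins. Endogenous wild-type prion protein overwhelmingly enters the detergent. Some aggregation-prone mutants in N2a cells carry anchors yet leave a considerable minority in the aqueous layer. Treating that pattern as failed attachment could send the project after the wrong mechanism, so we will base the decision on cleavage by phosphatidylinositol-specific phospholipase C (PIPLC).

1. We will mix 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride and incubate for 45 minutes at room temperature. This brings such mutants almost entirely into detergent at the next separation, although that alone does not identify an anchor.

2. We will add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer, separate at 37°C, and discard the aqueous phase with whatever remains in it. This step must not be shortened to dilution alone. At about 0.5 M guanidine, the mixture shows no visible digestion, probably through enzyme inhibition.

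3. We will add 550 µL of 0.1% buffer to the roughly 50 µL detergent phase and allow it to clear on ice.

4. Matched samples will receive 8 U PIPLC or no enzyme for 2.5 hours at room temperature, followed by another separation.

5. We will immunoblot both phases. The primary readout is enzyme-dependent loss from detergent, supported by a slightly slower aqueous band. Because much of the lost signal is never recovered, we will not calculate a percentage anchored.

6. We will reprobe for an endogenous anchored protein. If neither protein shifts, we will repeat with an extra wash or fresh enzyme.

If only the control shifts, anchorage will remain open, as certain anchors withstand PIPLC. If the mutant shifts, we will reject a complete failure of attachment and investigate retention of the anchored protein.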